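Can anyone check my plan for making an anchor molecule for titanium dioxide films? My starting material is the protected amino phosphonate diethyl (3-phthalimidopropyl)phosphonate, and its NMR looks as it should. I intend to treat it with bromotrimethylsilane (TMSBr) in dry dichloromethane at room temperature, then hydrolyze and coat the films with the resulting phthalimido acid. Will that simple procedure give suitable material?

Yes, it should. With protected amino phosphonates, the thing to establish is whether the amine becomes free during ester cleavage. A Boc group can fall off in TMSBr, leaving the nitrogen exposed to ethyl bromide from the esters. N-ethylation is then possible even in an unheated, base-free mixture, and the remedy is to run the reaction with both 3-mercaptopropyl silica and triethylamine.

You have a phthalimide, which stays intact in TMSBr. Its two carbonyl groups leave the nitrogen non-nucleophilic throughout, so you have no need for a scavenger.

Use three to four equivalents of TMSBr under nitrogen, adding it with ice cooling, and stir at room temperature until a quenched sample shows no ethyl ester. Evaporate thoroughly, which also removes the ethyl bromide. An hour in aqueous methanol will convert the silyl esters to the acid. Dry it, check the proton and phosphorus spectra, and coat your films. If you remove the phthalimide at some later stage, the ethyl bromide will be long gone.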